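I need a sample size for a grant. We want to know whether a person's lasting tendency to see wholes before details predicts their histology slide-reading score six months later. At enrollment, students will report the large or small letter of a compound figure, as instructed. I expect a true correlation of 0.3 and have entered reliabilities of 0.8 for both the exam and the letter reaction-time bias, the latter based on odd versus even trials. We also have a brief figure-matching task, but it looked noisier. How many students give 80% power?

Your letter reliability comes from within one sitting, while your hypothesis concerns something that lasts months. Directed-letter bias usually retests around 0.3-0.4, probably because temporary states contribute to both halves of a session. Entering 0.8 would leave you with under half the students you need, and extra trials would not rescue it.

Use retest as the approximate trait reliability:

observed r ≈ 0.3 × √(retest × exam reliability)

For 80% power at a two-sided 0.05 level, N ≈ (2.8/atanh(r))² + 3. Your current assumption gives about 135 students. A retest of 0.35 gives about 310.

Reconsider matching, too. With no instructed level, it can retest around 0.6-0.7 even when scored by reaction time. Its split-half from a few trials is too uncertain to be a ceiling, even after correction. A retest of 0.65 would require about 170 students.

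That forecast rests on thin evidence, so pilot both tasks twice, bootstrap participants, and budget across the retest intervals. The two biases barely correlate, so switching also means justifying your expected 0.3 for matching itself.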